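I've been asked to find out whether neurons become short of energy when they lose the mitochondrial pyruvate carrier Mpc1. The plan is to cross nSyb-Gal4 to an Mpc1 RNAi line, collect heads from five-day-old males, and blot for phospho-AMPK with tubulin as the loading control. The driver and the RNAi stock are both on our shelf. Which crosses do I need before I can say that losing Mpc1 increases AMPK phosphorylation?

My instinct is to compare the knockdown with driver-only and undriven flies, but neither expresses a hairpin. In these heads, nSyb-Gal4 driving a hairpin with no fly target is enough to raise phospho-AMPK to roughly two or three times the driver-only level. I could get a convincing doubling that has nothing to do with Mpc1. A second Mpc1 line could repeat it, and qPCR would tell me only that the transcript fell.

The cross that matters most is therefore nSyb-Gal4 to a non-targeting hairpin, such as one against a worm gene, in a matching background. I'll also drive two or three hairpins against unrelated genes to see how much lines vary, remembering that they may have real effects. The usual controls stay in to catch driver and insertion effects.

I'll blot everything together and divide the knockdown's tubulin-normalized signal by that of the non-targeting flies. A value within the control spread leaves Mpc1's role open. I'll attribute the rise to Mpc1 only if it stands clearly above the driven controls.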